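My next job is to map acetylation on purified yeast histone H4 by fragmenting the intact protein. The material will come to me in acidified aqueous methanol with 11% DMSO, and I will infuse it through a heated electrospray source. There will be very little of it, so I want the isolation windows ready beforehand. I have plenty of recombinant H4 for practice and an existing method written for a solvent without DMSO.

I should spend the practice protein on finding out where the signal sits in 11% DMSO. Otherwise I could use up the real sample isolating a weak charge state.

In heated electrospray, small acid-unfolded proteins such as myoglobin and cytochrome c lose charge beyond about 3% DMSO, finishing one to three charges down near 15%. I cannot assume that for a premixed histone, particularly as labs disagree in their results.

So I will record three wide spectra, leaving the larger margin at high m/z: one without DMSO, one at 11%, and another without it after a thorough flush. Protein, acid and source settings must match. Weighting each charge z by its intensity I gives the average, Σ(zI)/ΣI.

The old charge states stay only if DMSO moves that average no more than the two DMSO-free runs differ. Otherwise I will take the strongest adjacent states at 11%. I can then place the windows with m/z = M/z + 1.007, including the acetyl groups in M.

The yeast sample stays in the freezer until that control has set my windows.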